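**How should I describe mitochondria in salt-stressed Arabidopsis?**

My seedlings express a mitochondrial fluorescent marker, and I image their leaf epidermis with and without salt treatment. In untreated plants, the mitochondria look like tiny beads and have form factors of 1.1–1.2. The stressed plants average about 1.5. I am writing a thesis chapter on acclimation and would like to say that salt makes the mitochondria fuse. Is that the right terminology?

**Best answer**

So far, you can say that they became less circular. Form factor is perimeter²/(4π × area), and your beads start close to its lowest possible value. A rod three times as long as it is wide scores about 1.5, but so does a circle touching a bud one quarter its diameter. Your increase could therefore accompany either lengthening or division. Confocal blur can also join neighboring beads into one object.

Get a separate measurement of size, ideally by transmission electron microscopy of the same cell type after the same salt exposure. Start with 100–150 mitochondrial profiles per treatment from several plants and record the greatest distance across each. Plot the distributions along with the plant means, since the knife meets organelles at arbitrary angles.

A shift toward smaller profiles supports fragmentation despite the higher score. A shift toward longer profiles, together with smooth tubules in your raw images, supports elongation.

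The biological evidence for this reversed reading is thin and comes from human macrophages, although the geometry applies equally to plants. Time-lapse imaging would let you check whether your beads actually divide or join.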